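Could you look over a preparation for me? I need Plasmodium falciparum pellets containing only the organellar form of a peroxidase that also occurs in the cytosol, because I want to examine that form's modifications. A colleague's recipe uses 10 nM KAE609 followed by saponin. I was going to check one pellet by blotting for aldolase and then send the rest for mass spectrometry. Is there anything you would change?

Use 1 µM for 2 h, with vehicle and 100 nM alongside. Lower doses can clear aldolase yet leave cytosolic peroxidase, whose modifications you would then call organellar. Start with synchronized 30–34 h trophozoites in normal-sodium medium, and add 0.05% saponin from a lot proven to give drug-dependent aldolase release. Persistent aldolase means checking stage and lot before adding more drug. This dose has narrow supporting evidence, so before submitting samples, confirm that a leaderless peroxidase washes out entirely and that soluble organellar markers stay behind.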